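What we add to a living thing in order to observe it can change its behaviour, controls included. That seems to be the thread in today's reading.

Zebrafish embryos switch on an hspb11 reporter when gently heated, but fail to if tricaine is keeping them immobile at the time. The real trigger is probably the muscle activity that heat brings on, so the anaesthetic produces a false negative.

Then there are lin-42 mutant worms, whose adult skin ridges appear ahead of schedule. Some standard fluorescent markers all but remove this defect, possibly because their many promoter copies compete for a needed factor. Normal worms carrying the markers look fine, so nobody is warned. I see a common pattern, though no common mechanism.

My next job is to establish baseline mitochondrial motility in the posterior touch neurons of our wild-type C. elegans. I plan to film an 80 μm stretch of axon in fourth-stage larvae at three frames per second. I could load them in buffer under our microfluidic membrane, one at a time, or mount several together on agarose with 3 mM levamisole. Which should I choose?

The second route puts an active compound into every animal I intend to call untreated, leaving me nothing to reveal its influence. Levamisole would be my tricaine or my marker, and mitochondrial traffic the thing quietly altered. I would overstate how much of the population normally travels, and understate its pace.

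I couldn't have guessed those directions from the reading. It is simply known that 3 mM levamisole roughly doubles the moving fraction in these neurons, even inside the device, and takes about a quarter off anterograde speed.

So I'll use the membrane without drug, on about fifteen larvae at one pressure. I'll require 0.6 μm of movement over five frames, check that stationary jitter stays below that, and report fraction and speed separately as values for mechanically restrained worms.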